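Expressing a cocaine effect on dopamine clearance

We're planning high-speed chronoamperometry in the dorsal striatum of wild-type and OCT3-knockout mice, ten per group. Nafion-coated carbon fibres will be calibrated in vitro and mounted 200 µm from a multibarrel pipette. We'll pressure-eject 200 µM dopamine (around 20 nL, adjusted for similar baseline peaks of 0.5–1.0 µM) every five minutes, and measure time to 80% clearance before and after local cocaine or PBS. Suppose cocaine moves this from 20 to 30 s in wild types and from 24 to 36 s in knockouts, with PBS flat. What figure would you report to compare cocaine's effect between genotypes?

Chronoamperometry follows dopamine at the fibre as uptake and diffusion remove it. Clearance time depends on the starting concentration and the recording site, so you match peaks and use each animal as its own control.

Could matching peaks load the genotypes unequally? Ejected volumes may differ somewhat, but transporters respond to local concentration, which is what you have matched. With each animal's ejection held constant after baseline, its loading is shared by the before and after readings and largely cancels in their ratio. Distortion would require very different dopamine exposures, which is unlikely with similar peaks and baselines only 20% apart.

I would report the percentage increase from baseline in time to 80% clearance, which is **50% in both genotypes**, since 30/20 and 36/24 both equal 1.5. Calculate it per mouse and give the genotype difference with its confidence interval, alongside the raw times. The increases of 10 and 12 s simply scale with baseline, so cocaine's proportional effect is the same.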